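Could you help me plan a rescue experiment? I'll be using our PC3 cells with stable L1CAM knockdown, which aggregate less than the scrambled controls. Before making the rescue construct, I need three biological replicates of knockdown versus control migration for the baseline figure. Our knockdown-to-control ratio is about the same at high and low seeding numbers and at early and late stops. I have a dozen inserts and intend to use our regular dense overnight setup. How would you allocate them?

Put all twelve into your regular setup. Altered adhesion can make a transwell result depend on the protocol, as with L1CAM-overexpressing C4-2 cells, and ordinarily I'd ask for a sparse, short arm too. But your ratio already holds across densities and times, which is what that arm would check.

On each of three days, seed two knockdown and two scrambled inserts at 2 × 10⁵ cells per 24-well insert. After 16 hours, swab, stain and count. Calculate one knockdown-to-control ratio per day and use those three for your figure.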